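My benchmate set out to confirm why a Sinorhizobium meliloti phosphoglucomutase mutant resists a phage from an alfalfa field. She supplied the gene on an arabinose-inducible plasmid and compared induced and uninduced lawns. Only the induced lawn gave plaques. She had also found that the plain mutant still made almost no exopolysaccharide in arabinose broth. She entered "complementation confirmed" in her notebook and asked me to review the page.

The entry is premature, because she never put phage on the gene-free mutant with arabinose present. A sugar can reverse this kind of resistance without any apparent metabolic bypass. Her broth assay does not exclude that, since undetectable amounts of receptor may permit plaques.

She should titer the phage on wild-type, empty-vector mutant and complemented lawns, both induced and uninduced. The claim stands if the induced empty-vector mutant remains resistant. Partial rescue leaves the gene only the extra gain, and equal rescue calls for a non-sugar inducer. Only those plates can show how her species behaves.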